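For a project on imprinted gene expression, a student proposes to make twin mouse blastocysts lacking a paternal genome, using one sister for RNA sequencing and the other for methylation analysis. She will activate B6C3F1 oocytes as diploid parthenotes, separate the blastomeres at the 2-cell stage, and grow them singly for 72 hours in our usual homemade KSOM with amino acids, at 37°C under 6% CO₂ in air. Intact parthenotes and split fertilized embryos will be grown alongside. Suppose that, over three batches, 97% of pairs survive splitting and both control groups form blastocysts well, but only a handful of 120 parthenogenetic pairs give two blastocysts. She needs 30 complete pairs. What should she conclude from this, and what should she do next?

A pair enters her tally only if both halves survive, keep dividing and cavitate by 72 hours in this particular medium and atmosphere. If a handful means five pairs and sisters behave independently, about 20% of halves are succeeding. Getting 30 pairs from 120 would take about 50%, whereas simply scaling up would take some 700 pairs and yield unusual survivors for an expression study.

Could the handling be responsible? With 97% survival and split fertilized embryos doing well, crude damage is unlikely. Poor activation and a bad batch of medium also fit badly, since intact parthenotes thrive. A delay in cavitation remains possible, although it would have to be much greater than either control shows.

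That makes it tempting to conclude that half an embryo cannot manage without a paternal genome. But each control carries only one handicap, so neither shows that the culture is adequate for an embryo carrying both. Blastocyst formation is a threshold outcome, and both controls could clear it with little in reserve. Her embryos are also growing alone at nearly atmospheric oxygen, which I know to be a stress for mouse embryos, in a fairly simple medium. An intrinsic limit and a conditional one would give exactly the same table. The few complete pairs show that success is at least possible, and diploid parthenotes normally develop beyond implantation, so I would not expect an absolute requirement for paternal genes this early.

I think culture is a good enough suspect to deserve the next batches, though rescue is far from certain. She should conclude only that split parthenotes do poorly under these conditions. Next, she should randomize pairs from each activation between your KSOM and a different, commercially tested embryo medium, each at the present oxygen level and at 5%, keeping sisters in the same condition and scoring every half. If a condition brings about a quarter of pairs through, she should collect all 30 in it, with the fertilized comparators grown the same way, because culture itself can alter imprinting.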